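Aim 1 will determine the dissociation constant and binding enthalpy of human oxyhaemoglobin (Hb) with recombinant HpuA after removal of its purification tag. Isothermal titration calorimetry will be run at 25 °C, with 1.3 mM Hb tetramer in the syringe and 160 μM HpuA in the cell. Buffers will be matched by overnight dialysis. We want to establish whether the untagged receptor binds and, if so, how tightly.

Both proteins will be dialysed at 4 °C against phosphate-buffered saline containing 1 mM β-mercaptoethanol. Without reductant, this pair can stop interacting overnight despite the cold, giving a false negative. Nobody knows which protein fails, so both receive the additive, a precaution drawn from experience rather than a documented comparison. Heats from an Hb-into-dialysate titration will be subtracted before fitting.

No flat trace from samples dialysed without reductant will be scored as absence of binding. Any such run will be repeated with fresh Hb and fresh HpuA, both dialysed with β-mercaptoethanol.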